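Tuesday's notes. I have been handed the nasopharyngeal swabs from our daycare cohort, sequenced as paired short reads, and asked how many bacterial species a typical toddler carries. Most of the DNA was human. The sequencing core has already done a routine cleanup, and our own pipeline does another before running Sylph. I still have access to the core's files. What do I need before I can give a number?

My counts come from whatever survives host removal, and rare species rest on few reads. A very-sensitive-local, unpaired Bowtie2 pass could erase about two-thirds of the calls, even after the core's cleanup. Viral simulations and Bray-Curtis distances could both look fine.

So I'll filter these swabs against T2T-CHM13 both that way and with end-to-end defaults, keep intact pairs, and run Sylph identically. For each child, I'll report both counts and the loss, 1 − (sensitive / default). I can't call either count correct, since filtering might remove real bacteria or human-driven false calls.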